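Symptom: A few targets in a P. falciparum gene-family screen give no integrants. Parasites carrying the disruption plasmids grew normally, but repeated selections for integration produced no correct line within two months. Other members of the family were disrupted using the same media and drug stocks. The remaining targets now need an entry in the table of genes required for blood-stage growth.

Action: Enter "Undetermined (no integrants recovered)" and exclude them from essential counts. Construct and locus faults survive repetition. Expect very roughly a sixth of dispensable genes to fail, enough to explain most failures in a redundant family. Evidence for that rate is limited, so check it on known dispensable targets. Look for published, verified knockouts. Otherwise, excise the gene conditionally, confirm its loss, and compare growth with mock-treated controls for about four cycles. Reserve "Essential" for verified inactivation that stops proliferation, and use "Dispensable in vitro" if proliferation continues.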